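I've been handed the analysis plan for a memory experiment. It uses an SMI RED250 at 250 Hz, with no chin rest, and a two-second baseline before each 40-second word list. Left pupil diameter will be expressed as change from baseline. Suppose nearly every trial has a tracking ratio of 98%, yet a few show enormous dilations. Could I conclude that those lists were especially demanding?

I'd be trusting odd values because an overall grade vouches for them. But a grade can only vouch for what it penalizes. If it overlooks anything given an innocent label, and the label can stretch indefinitely, a badly broken record can earn top marks.

Here the label is "blink". SMI doesn't charge blink time against the ratio, and seems to set no limit on its length. My 98% trials could be missing over a third of the left eye's samples, including most of the baseline. A baseline resting on a few half-occluded readings could be too small, which would inflate the whole corrected trace. I'd be calling that effort.

So I can't conclude anything until I've examined the left eye directly, in all trials. I'll calculate coverage from raw samples with a positive diameter and no blink label, and exclude trials with a blink beyond 5,000 ms. Baselines need their own, stricter test, for which I'll start with at least 200 valid samples and no blink over 500 ms. I'll interpret only the dilations that remain after both checks.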